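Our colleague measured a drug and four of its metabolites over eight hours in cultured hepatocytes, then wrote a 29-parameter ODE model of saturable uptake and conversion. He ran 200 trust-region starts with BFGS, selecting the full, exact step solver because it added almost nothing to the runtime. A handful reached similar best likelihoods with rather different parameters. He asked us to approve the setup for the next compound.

We recommend changing the solver. Exact steps usually deliver fewer successful starts per gradient evaluation, however cheap the algebra, probably because they track the BFGS matrix's errors more closely. He should minimize the same quadratic, within the same radius, over only the plane spanned by the gradient and Newton direction. Since findings vary among groups, he should rerun his existing starts that way and count fits within two negative log-likelihood units of the pooled best. After comparing both raw counts and counts per gradient evaluation, he should retain exact steps only if they clearly lead.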